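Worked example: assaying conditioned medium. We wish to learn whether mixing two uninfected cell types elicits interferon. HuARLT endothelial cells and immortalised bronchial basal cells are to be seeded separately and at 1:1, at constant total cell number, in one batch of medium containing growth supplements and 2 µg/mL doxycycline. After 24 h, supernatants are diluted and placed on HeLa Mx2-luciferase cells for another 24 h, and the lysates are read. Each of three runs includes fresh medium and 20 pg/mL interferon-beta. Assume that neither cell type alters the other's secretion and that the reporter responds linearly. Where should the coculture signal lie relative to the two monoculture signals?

Start with the cell numbers. If a full well of endothelial cells releases an amount E and a full well of basal cells releases B, your mixed well contains half as many of each and, with secretion unchanged, releases E/2 + B/2. Equal volumes and dilutions preserve that relationship. A linear reporter preserves it too, and a common background does not disturb the average.

Doxycycline deserves a thought, because it drives HuARLT proliferation and could affect baseline secretion. However, every well receives 2 µg/mL, so any such effect is already included in the monoculture values. To shift the mixture away from their average, exposure would have to differ appreciably between wells, for instance through depletion. That concentration is roughly 4 µM, or a few nanomoles per millilitre, and the cells occupy only around a thousandth of the medium's volume or less. Even tenfold accumulation inside them would remove only about 1%. Carryover onto the reporter is likewise matched, and equally diluted fresh medium accounts for it.

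The two lines may also grow at different rates, so the mixture need not remain 1:1. With roughly one doubling at most in 24 h, that drift should be modest, and each line undergoes the same growth in its own monoculture. It is therefore already built into E and B.

Your coculture signal should lie halfway between the two monoculture signals, at their arithmetic mean on the untransformed scale. For example, monocultures giving two and six times the fresh-medium signal predict four times for the coculture. If both sit at background, so should the mixture, with the interferon-beta control showing that the reporter was responsive. A reproducible excess over the mean would contradict your assumption of independent secretion, even if it did not exceed the higher monoculture.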